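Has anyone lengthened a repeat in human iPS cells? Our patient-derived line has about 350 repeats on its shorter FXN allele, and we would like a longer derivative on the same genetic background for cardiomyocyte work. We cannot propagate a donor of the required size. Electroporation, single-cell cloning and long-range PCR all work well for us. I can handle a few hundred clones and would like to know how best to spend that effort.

Pilot wild-type Cas9 ribonucleoprotein, with one guide cutting unique sequence about 15 bp from the tract. Relying on a nickase to spare the flanks risks getting nothing, since its success at C9orf72 may not extend to triplets. In mouse ES cells, a full break leaves most FXN tracts unchanged and lengthens a few percent. Evidence is slim, findings vary across labs, and human cells may differ, so compare nuclease, nickase and untreated subclones before scaling up. Allow about 100 clones per enzyme, and confirm larger PCR products with long reads of both alleles.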